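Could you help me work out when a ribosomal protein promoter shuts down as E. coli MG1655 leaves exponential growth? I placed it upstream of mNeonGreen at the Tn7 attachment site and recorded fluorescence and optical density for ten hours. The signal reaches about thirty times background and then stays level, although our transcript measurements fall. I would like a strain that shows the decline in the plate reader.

Stable mNeonGreen lingers after transcription stops, so add an ssrA degradation tag, starting with ASV. Published half-lives favor the intermediate AAV, but they mostly describe plasmid-borne GFP. At single copy, AAV or LVA can leave even a strong promoter undetectable. Tags also act unusually strongly on mNeonGreen, so the supposedly slow ASV should give a half-life of about an hour while preserving over half the brightness.

1. Build the ASV version at the same site, in a background with intact ClpXP protease.
2. Grow it beside your current strain and the nonfluorescent parent.
3. Stop translation with chloramphenicol and spectinomycin, provided the strains are sensitive, and read every ten minutes for three hours.
4. Subtract background, normalize to optical density, and find when tagged divided by untagged signal halves.
5. Do this in exponential and early stationary phase, then confirm that fluorescence follows your transcript decline.

This choice has not held in every lab, so rely on your own decay curve. If only the tagged strain is dark, raise expression or weaken the tag.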